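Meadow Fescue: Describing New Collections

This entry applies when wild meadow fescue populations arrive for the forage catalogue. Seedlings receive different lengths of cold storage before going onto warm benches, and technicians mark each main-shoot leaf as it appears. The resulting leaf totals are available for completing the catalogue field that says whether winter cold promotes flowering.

Validate leaf totals against heading before using them.

1. Enter flat totals as "undetermined." In timothy, counts often hold steady despite a strong cold response, and whether fescue behaves similarly needs checking.
2. Follow chilled and unchilled plants for about 100 days, noting when and whether each heads. This measures flowering itself.
3. Separate generative tillers from vegetative and elongating ones, because stems can extend without flowering.
4. Classify from these observations and give the photoperiod. Northern timothy can need cold at 16 h but not at 20 h, so labels may not transfer between daylengths.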